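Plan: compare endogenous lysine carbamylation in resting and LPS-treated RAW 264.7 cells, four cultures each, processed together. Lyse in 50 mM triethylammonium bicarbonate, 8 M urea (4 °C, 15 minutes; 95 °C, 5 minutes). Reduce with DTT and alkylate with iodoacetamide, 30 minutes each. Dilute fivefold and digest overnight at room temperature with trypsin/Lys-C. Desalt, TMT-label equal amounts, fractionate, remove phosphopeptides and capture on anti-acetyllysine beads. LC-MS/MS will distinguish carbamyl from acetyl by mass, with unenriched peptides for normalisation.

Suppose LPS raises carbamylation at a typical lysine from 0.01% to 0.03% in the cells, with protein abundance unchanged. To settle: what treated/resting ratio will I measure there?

The biological change is threefold, but it amounts to only two extra modified lysines in ten thousand, so I need to ask whether anything in the preparation makes the same modification. Urea decomposes to ammonium and cyanate, and isocyanic acid converts lysine to homocitrulline, exactly the product I want to measure. Fifteen cold minutes in fresh urea would do little, but five minutes at 95 °C is another matter. I would roughly expect millimolar to tens of millimolar cyanate, acting on unfolded proteins at a mildly alkaline pH. That cyanate then remains through reduction, alkylation and the overnight digest, and triethylammonium offers little of the protection that ammonium would.

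How much would matter? An added occupancy of just 0.01% would pull the ratio from 3 down to 2. My rough estimate for this treatment is several tenths of a percent to a few percent. Adding 0.1% to both groups gives 0.13/0.11, or about 1.2, while adding 1% gives 1.03/1.01, or about 1.02.

Could processing everything together rescue me? It makes the artefact similar across samples, but a shared additive background does not cancel in a ratio. Mass accuracy separates carbamyl from acetyl, but cannot tell when a carbamyl group was attached. The beads capture both origins equally, and the unenriched peptides correct only for protein amount.

So I expect to measure a ratio near 1, probably about 1.0 to 1.1, and to miss the real threefold rise despite plentiful, reproducible carbamyl identifications. I would replace urea throughout with deoxycholate, or with SDS followed by suitable cleanup. Processing a parallel aliquot in carbon-13 urea would reveal how much the original method adds, because those adducts would carry a mass shift that the endogenous ones lack.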